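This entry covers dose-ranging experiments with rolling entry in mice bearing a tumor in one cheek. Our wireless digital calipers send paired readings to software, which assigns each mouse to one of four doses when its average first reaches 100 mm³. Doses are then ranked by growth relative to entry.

Trigger entry from imaged volume. Even precise digital calipers include cheek muscle and can report 100 mm³ with almost no tumor present.

1. Scan by CT and automatically subtract the mirrored healthy side, because this removes normal tissue.
2. Enroll well above the detection floor and rescan error, randomizing among similar volumes so that doses start balanced.
3. Calculate relative growth only between scans, since caliper baselines compress it.
4. Without imaging, randomize on a fixed day and compare later absolute volumes. Although untested, this avoids relying on small readings.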